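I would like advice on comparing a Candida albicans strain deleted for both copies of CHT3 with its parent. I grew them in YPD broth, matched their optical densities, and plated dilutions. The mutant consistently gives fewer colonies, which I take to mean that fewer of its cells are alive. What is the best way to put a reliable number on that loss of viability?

Fewer colonies need not mean more dead cells. In YPD broth, at either 30°C or 37°C, this mutant forms attached groups, and a whole group yields one colony. With m cells per particle, you undercount roughly m-fold. Neither stationary phase nor sonication is a dependable cure.

Repeat the comparison under conditions that let the cells separate. Streak each strain on Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). After 24 hours at 30°C, restreak on the same medium for 14 hours at 30°C. Scrape straight into PBS, wash and resuspend, without passing through any broth.

Normal separation on these plates has only qualitative support, so score a few hundred particles per strain and calculate m as cell bodies divided by particles. Your broth-grown mutant serves as the clustered control. If both plate suspensions contain mostly singles and budding pairs, count them, plate equal numbers, and compare colony recovery. Report the medium and growth phase, since the answer describes plate-grown cells.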